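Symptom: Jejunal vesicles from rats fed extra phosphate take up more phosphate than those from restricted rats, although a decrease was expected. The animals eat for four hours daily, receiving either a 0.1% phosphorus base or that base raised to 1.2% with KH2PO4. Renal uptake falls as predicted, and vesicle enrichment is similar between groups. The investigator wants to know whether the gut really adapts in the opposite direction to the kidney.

Suspect the formulation first. KH2PO4 adds acid along with phosphate, and chloride salt controls do not mimic this. Remake the food with 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram, then adjust it and the base until identically prepared slurries read pH 7.2. The paradoxical increase has not been reproduced with such diets, but data are few and laboratories conflict. Test it yourself by feeding low, acidic high and matched high diets concurrently, with cations controlled. An increase confined to the acidic diet implicates the formulation. Meanwhile, report a KH2PO4 diet effect.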